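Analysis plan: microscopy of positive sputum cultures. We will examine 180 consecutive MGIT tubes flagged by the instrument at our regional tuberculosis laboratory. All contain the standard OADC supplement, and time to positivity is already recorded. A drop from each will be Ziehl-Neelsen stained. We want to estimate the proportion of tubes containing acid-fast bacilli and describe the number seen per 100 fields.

Counts will come from slides fixed with heat followed by UV-C. Heat alone lets much of a broth smear wash away despite its albumin, biasing both outcomes downward. UV-C makes that albumin an effective adhesive, probably by cross-linking it.

We will spread 30–50 µL over a 1 cm circle, air-dry it completely and heat it at 65°C for 2 hours. Slides will then lie uncovered, smear upward, in a crosslinker for 10 minutes at about 3.5 mW/cm². The fallback is at least 4 hours under a closed biosafety cabinet's germicidal lamp. Fixed slides will still be treated as infectious.

Before starting, we will test several exposures in triplicate from one culture, pairing each slide with a control under dark paper. We will adopt the shortest exposure retaining plentiful, well-stained bacilli. Sparse cultures will be validated separately because UV can weaken acid-fast staining.

Readers will count 100 fields at 1,000× on coded slides. More debris will remain, and the false-positive rate is unknown, so every batch will include uninoculated medium.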